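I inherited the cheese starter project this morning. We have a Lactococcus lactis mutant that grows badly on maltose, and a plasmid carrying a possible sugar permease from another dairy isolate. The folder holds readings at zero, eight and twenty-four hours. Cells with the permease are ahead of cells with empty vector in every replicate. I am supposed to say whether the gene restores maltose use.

That gap could mean the permease helps, or it could mean the empty vector hurts. Replication cannot separate the two. In E. coli GR536, intact pBAD30 encourages lysis by a resident ϕ80 prophage, and merely interrupting the cloning site eases it. That is only one pairing, so I need to find out whether ours does anything similar.

My most useful additions are the mutant with no plasmid and the mutant with an inactivated permease. If both keep up with the candidate, I have no rescue to report.

I'll run all four strains on maltose and on glucose, taking OD600 every six minutes and using a linear axis. An early crash could easily be over by our eight-hour reading. A crash on glucose too would argue against sugar starvation. Around any stall, I'll spin down samples and spot tenfold supernatant dilutions on a sensitive lactococcal lawn to look for plaques.

I'll credit the permease only if it beats the healthy controls specifically on maltose. Calling it a transporter will take an uptake assay.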